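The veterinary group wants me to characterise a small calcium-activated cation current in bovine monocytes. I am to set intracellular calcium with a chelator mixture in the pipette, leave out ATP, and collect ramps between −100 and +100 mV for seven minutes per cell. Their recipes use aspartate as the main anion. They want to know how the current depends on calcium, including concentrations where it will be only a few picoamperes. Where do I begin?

I'll begin by measuring what grows when the cation current has nothing to carry it. That means several cells in the intended solutions, with NMDG replacing permeant cations and no change in osmolarity or ionic strength. I'll suppress proton current with 100 µM free zinc, calculated after binding by the substitute anion, and run the actual ramps from break-in through all seven minutes. I should cover both ends of the calcium range.

My reason comes from mouse and human neutrophils dialysed with ATP. There, a swelling-activated anion current develops within minutes, even against a slightly hypertonic bath, and reaches tens of picoamperes or more at strongly positive voltages in chloride. An anion as bulky as gluconate still has about one-sixth of chloride's permeability. Those facts don't establish what bovine monocytes do in aspartate without ATP, but none of those differences guarantees protection. Subtracting an early sweep would leave any later growth in my calcium curve.

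If the blank stays negligible beside my smallest expected signal, I can use their recipes without a blocker. If it grows, I have detected contamination, though I haven't identified it.

In that case I'll move to gluconate for the bath anion and most of the pipette anion, recalculating free calcium and zinc. Pipette ionic strength stays at 154 mM, since in neutrophils a cut to one-third raises the current about fourfold. Then I'll repeat the blank with 100 µM NPPB and with vehicle. That dose inhibits the neutrophil current in chloride, whereas carrying it over to gluconate is a matter of lab experience. I also need to show that it leaves the calcium-activated current alone.

If NPPB removes the growth and spares the signal, it goes in every bath. If not, I'll give up pipette control of calcium, use amphotericin perforated patch, and raise calcium from outside while measuring it with an indicator.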